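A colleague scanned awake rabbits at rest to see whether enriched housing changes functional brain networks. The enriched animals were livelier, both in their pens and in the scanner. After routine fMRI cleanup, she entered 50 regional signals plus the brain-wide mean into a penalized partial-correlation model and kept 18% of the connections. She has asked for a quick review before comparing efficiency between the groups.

A comparison made now could credit housing with differences caused by movement. Graphical lasso stays motion-sensitive at around 5–25% density, with little sensitivity only in denser graphs, and supplying the mean as another variable generally changes nothing about that. Subtracting its fitted contribution first does help. She should fit region = a + b·mean + residual, rebuild the networks from the residuals, and present both versions, as this regression can distort group contrasts. Transfer to rabbits is uncertain, so she should also check each version's efficiency against mean framewise displacement.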